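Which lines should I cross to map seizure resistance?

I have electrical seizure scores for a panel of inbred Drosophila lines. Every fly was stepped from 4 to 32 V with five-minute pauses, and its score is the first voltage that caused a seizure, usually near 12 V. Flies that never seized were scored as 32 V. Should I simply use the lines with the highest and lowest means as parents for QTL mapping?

A score of 32 V arises only after a fly has received every weaker train. Those trains can apparently suppress seizures despite the pauses, to an extent that varies with genotype, so you could end up mapping stimulation-induced protection.

The evidence is limited, so check your candidate parents. Randomly assign fresh flies to start at either 4 or 20 V, both ending at 32 V, and compare the proportions seizing. For baseline resistance, choose a parent that rarely seizes on either schedule. A line that resists only the gentle start has a misleading score.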